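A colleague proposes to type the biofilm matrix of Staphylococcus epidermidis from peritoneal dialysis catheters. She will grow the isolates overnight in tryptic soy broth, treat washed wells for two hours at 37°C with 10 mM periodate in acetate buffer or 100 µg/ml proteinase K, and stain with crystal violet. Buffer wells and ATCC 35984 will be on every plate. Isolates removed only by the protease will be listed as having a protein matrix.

Add a dispersin B treatment before assigning any matrix type. Washed wells should get 200 µl of this PNAG-cleaving enzyme, at 20 µg/ml in water, for half an hour at 30°C. Any loss beyond replicate variation, relative to well-stained water controls, indicates PNAG dependence.

Under exactly the conditions she proposes, some clinical isolates resist periodate although they depend on PNAG. They may need protein too, in which case her rule gives them the wrong label. ATCC 35984 offers no protection, since it can detach normally beside an isolate that is being missed.

She should keep the periodate wells and add a PNAG-independent control. Resistance turns up in some labs and never in others, for unknown reasons, so she needs her own comparison. Where both reagents remove biofilm, periodate will do for future runs of that isolate under these conditions. Where only dispersin B does, she should stay with it.

Isolates that yield even partly to each enzyme should be listed as mixed. Until dispersin B arrives, her protease-only entries should read "protein contributes; PNAG undetermined, possibly mixed".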